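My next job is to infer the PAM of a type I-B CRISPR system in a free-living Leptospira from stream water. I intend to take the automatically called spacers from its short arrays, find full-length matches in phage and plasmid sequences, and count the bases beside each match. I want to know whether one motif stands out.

First I'll line up the distinct spacers of each repeat family, all facing one way, and inspect both ends for a shared block. In one cluster of Leptospira interrogans serovar Lai arrays, CRISPRCasdb leaves about eight repeat bases on every spacer. Whether my strain is affected is an open question, but such bases can defeat full-length matching and shift flanks past the PAM. Correction restores the repeat, although it hasn't been tested against uncorrected searching. If nearly all my spacers share a block, I'll return it to the repeat before searching.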